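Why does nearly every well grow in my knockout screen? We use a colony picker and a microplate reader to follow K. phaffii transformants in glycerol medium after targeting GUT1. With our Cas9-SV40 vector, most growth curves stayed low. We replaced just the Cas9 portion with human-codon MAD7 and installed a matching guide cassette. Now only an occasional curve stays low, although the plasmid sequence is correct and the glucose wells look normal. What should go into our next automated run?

Best answer: Change the nuclear localization signal first. SV40 serves Cas9 well in this yeast, but with MAD7 it can cost you an order of magnitude, whether you score on agar or in wells.

Build a reading frame consisting of a start codon, your human-codon MAD7, a single C-terminal signal from K. phaffii Set7, and a stop codon. Run it against your current plasmid. Since you have a robot, put both signals on several coding sequences, holding promoter and guide constant. Even different human optimizations can differ severalfold, and the best signal can depend on the gene.

Don't rely on a yeast-optimized gene as the cure, because it can leave you with few colonies and no edits. Too much nuclear enzyme might be toxic, though that is unproven. Stronger promoters and extra signals aren't safe bets either.

Then set up the run as follows.

1. Begin with the developer's E. coli guide scaffold, placed between ribozymes.
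2. Try two or more 21-nucleotide spacers next to PAMs starting with three thymines. Those starting with cytosine hardly work here.
3. Count transformants before picking, as low yield may warn of toxicity.
4. Pick 40–70 per construct at random, relaxing the picker's size filter. Grow each in glucose and glycerol, with parental and known gut1 controls, and calculate the fraction impaired only on glycerol.
5. Retest the best plasmid at other genes. At frequency p, allow ln(0.05)/ln(1−p) wells for a 95% chance of a hit, which means 29 wells if p is 0.1.
6. Sequence hits for frameshifts, since roughly a third of MAD7 edits may stay in frame.

Support for Set7 comes from a narrow set of conditions, so let your SV40 wells check the ranking. Even tuned MAD7 misses many targets, and Cas9 remains the better routine tool where licensing and sites permit.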